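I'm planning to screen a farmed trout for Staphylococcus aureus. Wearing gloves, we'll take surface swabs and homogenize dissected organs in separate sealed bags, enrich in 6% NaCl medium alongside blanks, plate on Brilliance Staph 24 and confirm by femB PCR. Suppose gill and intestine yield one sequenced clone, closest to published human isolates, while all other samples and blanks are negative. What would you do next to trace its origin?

Let's first ask whether we put it there ourselves. A human-like clone could come from whoever dissected the fish, and blanks don't cover every touch. But we used gloves and separate bags, and handling should tend to contaminate the skin or other organs too. Those are negative, while the two positive sites are the ones that filter water and receive food. Acquisition before sampling is therefore likelier.

Next, how much does "closest to human isolates" tell us? Databases are heavily weighted toward human strains, so it suggests a human-associated lineage without identifying the route. Enrichment also can't separate colonization from a few cells passing through, though either would have a source worth tracing.

So we'd go back to the farm and sample inlet, pond and outlet water, sediment, unopened and in-use feed, equipment and more fish, filtering litre volumes of water before enrichment. We'd add consented nasal and hand swabs from farm workers and our own team, then compare whole genomes by core SNPs and check for the human immune evasion cluster. A near-identical inlet isolate would point upstream, perhaps to sewage, while a worker or feed match with clean inflow would suggest introduction on the farm. Repeat sampling would show whether it persists.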